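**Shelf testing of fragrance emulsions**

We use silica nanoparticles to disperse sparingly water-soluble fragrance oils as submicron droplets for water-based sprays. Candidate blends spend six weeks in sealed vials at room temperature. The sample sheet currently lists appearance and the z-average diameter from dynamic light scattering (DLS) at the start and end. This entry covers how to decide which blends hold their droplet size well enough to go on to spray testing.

1. **Never pass a blend on a steady z-average alone.** Slightly soluble oil migrates from small droplets to large ones by Ostwald ripening. The z-average can remain almost constant even as the distribution widens or splits into two populations.

2. **Run replicates by analytical centrifugation when fresh and every week.** This separates sizes before detection, while DLS receives signal from all of them at once. Begin with 1% v/v droplets, 2 mm cells and steps from 500 to 4000 rpm.

3. **Calculate diameters from d = √[18ηv/(Δρa)].** Here η is the aqueous viscosity, v the creaming velocity, Δρ the density difference between droplet and water, and a the centrifugal acceleration, all in SI units. Using the oil's density neglects the dense silica shell and biases absolute sizes, so use the values to follow relative change. Confirm that the coated droplets do cream.

4. **Base the decision on overlaid volume-weighted cumulative distributions.** Record the mean, the distribution's standard deviation and any coarse tail or second population. This step matters most, because width can expose ageing that the mean barely registers. Count a change as real when it exceeds replicate scatter.

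5. **Seek supporting signs.** Rising DLS polydispersity indicates broadening, and optical microscopy reveals large droplets. A constant fraction of adsorbed particles is no assurance, since droplets can grow while it holds steady.

6. **Age a squalane control alongside.** This far less soluble oil should change little at room temperature, so growth confined to the fragrance blend points to ripening. Match the temperatures, because warmth speeds coarsening.

7. **Limit the claim if only DLS is available.** Compare starting and final polydispersities. If the sheet holds only unchanged z-averages, enter "extent of coarsening undetermined", because no correction factor exists.

The evidence for hidden growth comes from a few copolymer-stabilised emulsions, and the discrepancy is unexplained. Step 4 will show whether it occurs with silica.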